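What gets left behind during collection is seldom a random portion. I've been reading about the protein BAFF, whose complex with a soluble receptor precipitates on ice, for reasons unknown. Anyone who spins it cold and saves the liquid throws away almost all the product.

Crab physiologists have similar trouble with a molting hormone stored in small, easily detached parts of an organ. An incomplete dissection loses most of it, while an evenly spread control peptide looks fine. Both discards are rich in the target.

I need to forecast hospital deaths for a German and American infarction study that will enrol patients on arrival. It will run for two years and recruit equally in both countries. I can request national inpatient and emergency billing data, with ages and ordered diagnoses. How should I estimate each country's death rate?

Any source that starts collecting later than my study does may lose a concentrated share of events. Deaths before admission are my pellet, and case totals, like the control peptide, would barely register their loss. Inpatient data alone would underpredict American deaths and exaggerate any German excess.

Germany normally bills these early deaths as inpatient stays, but America may bill them as outpatient visits. Excluding same-day stays everywhere would align the countries, yet understate the absolute rates that I need. So I'll request the American emergency data, count unadmitted deaths with infarction listed first, and add that number to both the American numerator and denominator.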